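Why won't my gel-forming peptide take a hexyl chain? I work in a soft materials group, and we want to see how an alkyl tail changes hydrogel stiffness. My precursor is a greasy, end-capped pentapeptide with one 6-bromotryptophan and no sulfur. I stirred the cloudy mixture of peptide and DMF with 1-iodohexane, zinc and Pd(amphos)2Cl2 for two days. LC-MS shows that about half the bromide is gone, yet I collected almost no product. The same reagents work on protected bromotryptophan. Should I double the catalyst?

Change the solvent first. The cloudiness suggests that your peptide dissolves poorly in DMF, which goes with stalled Negishi couplings and heavy debromination. Much of your missing bromide has probably just exchanged bromine for hydrogen. Extra catalyst or heat is unlikely to rescue it.

DMSO dissolves such peptides and the reaction tolerates it. Keep it as the minor component, though, because neat DMSO tends to give less product, possibly by coordinating the metals.

1. Check dissolution in anhydrous 3:2 DMF/DMSO at your working concentration. If you can spare material, run 3:1 alongside it, which can work even with some solid left.
2. Stir zinc dust in 2% aqueous HCl for about four minutes. Wash quickly with water, ethanol, acetone and dry ether, then dry under vacuum at 100 °C for one hour. Store it under argon and redry for 30 minutes before use.
3. Dissolve the peptide in the mixed solvent and degas with argon for 30 minutes.
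4. Put 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2 in a vial under argon. Add solvent, four equivalents of iodohexane and then the peptide solution.
5. Purge for five minutes, seal and stir vigorously at 40 °C for 24–48 hours.
6. Cool, centrifuge and take an LC-MS sample. At 220 nm, separately integrate product, bromide and debrominated peptide, which is 78 Da below the bromine-79 starting material. Aim for 80–90% product and under 10% debromination. If you fall well short, revisit solubility and dryness before adding reagents.
7. Purify by reversed-phase HPLC and check by NMR, since LC-MS can miss co-eluting impurities.

The evidence for these ratios is narrow, so let your own small reactions decide between them. Longer peptides and free termini are untested, and a methionine analogue may mostly debrominate.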